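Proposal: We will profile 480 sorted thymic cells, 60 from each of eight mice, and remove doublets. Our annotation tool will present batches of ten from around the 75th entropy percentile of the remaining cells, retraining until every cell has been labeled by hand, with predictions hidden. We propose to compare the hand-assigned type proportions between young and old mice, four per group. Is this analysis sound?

Review: Drawing repeatedly from one intermediate level of uncertainty caught my attention. When labeling stops early, that practice trains a poorer classifier than random choice, probably because the most instructive cells are never reached and coverage is narrow. The usual remedy is to clear artifacts separately and label the most uncertain cells.

For this to affect a conclusion, though, some cells must be left to the classifier. Here every cell receives a manual label, made without sight of the predictions. The interim models may well be inferior, but they determine only the order of presentation, and the same cells are counted in any order.

Keep the queue as it is. Calculate each mouse's proportions from the completed labels, and compare the groups with the mouse as the unit of replication.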